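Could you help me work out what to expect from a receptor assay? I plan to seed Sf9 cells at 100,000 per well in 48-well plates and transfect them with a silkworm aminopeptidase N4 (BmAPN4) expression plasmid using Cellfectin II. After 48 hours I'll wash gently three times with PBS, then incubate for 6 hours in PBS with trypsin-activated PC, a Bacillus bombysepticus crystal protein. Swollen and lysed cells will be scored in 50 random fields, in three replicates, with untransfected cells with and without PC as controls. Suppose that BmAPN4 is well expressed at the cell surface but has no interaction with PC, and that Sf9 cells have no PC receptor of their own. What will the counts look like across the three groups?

Expect low, similar counts in all three groups. Most cells should stay intact and of normal size, with a scattering of swollen or lysed cells whether or not they received PC or the plasmid.

A pore-forming crystal protein normally needs a receptor to concentrate it at the membrane and allow efficient insertion. On your assumptions, the Sf9 cells supply none and BmAPN4 does not act as one, however abundant it is. Untransfected cells with PC should therefore resemble those without it, and transfected cells with PC should resemble both. The background will come mainly from normal cell turnover, washing and six hours in PBS, which every group shares.

Only one group is transfected, so it is fair to ask whether the lipid or the overexpressed protein could cause swelling by itself. To mimic a receptor response, either would have to damage a substantial fraction of cells during the assay. Cellfectin II is generally well tolerated by Sf9 cells at normal doses, and most cells it does kill will have detached by 48 hours and be removed in your three washes. BmAPN4 is a GPI-anchored peptidase with no expected pore-forming activity. At most, I would expect a slight rise in background, far short of the widespread ballooning seen with a functional receptor.

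Expressed as a percentage of cells scored, the three results should sit close together, with no PC-dependent increase.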